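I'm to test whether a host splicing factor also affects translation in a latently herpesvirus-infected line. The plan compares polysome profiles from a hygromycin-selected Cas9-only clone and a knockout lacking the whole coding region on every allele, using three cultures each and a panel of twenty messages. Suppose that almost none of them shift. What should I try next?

Most people would suspect a leftover truncated protein, but with the coding region gone there can't be one. I'm more interested in the other arm, where a heavily handled sample is my sole definition of normal. If that baseline sits too near the treated state, a true effect cancels out. Bacterial reporters can mislead this way: the no-insert control sometimes reads high enough to hide a weak promoter. Here, a control with scant factor could resemble the knockout, and I'd wrongly rule out a role in translation.

Clones from Cas9 selection can be functional and band-positive yet express much less than the parent. With evidence from just one line, I can only suspect it here. I'll measure the control against a parental lysate dilution series and profile parental cells. If they differ from both clones, I'll restore the factor in the knockout at graded doses up to the parental level, which should separate dosage from other clonal changes.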